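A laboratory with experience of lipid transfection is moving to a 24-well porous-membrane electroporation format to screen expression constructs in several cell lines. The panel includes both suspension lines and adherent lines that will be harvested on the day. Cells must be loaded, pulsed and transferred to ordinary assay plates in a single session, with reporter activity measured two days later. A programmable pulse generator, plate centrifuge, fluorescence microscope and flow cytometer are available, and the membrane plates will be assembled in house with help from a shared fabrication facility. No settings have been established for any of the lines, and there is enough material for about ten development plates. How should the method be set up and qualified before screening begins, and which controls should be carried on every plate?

Qualify the plates and membrane surface first, then optimise each line with one GFP plasmid, using lipid transfection as the benchmark.

1. Use plate 1 to check leaks, well-to-well resistance and delivered waveform. Track-etched polycarbonate with 0.2 µm pores is a reasonable start. Have the facility coat some with about 12 nm of alumina by atomic layer deposition at 90°C. Cells pulsed minutes after spinning can take up very little plasmid on bare, polyvinylpyrrolidone-coated or even fibronectin-coated polycarbonate, probably because sealing over the pores needs rapid adhesion. Fix the membrane lot, electrode gap and volumes.
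2. Use plate 2 to establish loading, recovery and surface. Spin single cells, over 90% viable, at about 150 g for three to five minutes, aiming for a monolayer, since uncovered pores shunt current. Alumina may not help every line, so compare coated and uncoated wells by immediate uptake of labelled plasmid, using a mid-range pulse and your real spin-to-pulse delay.
3. On plates 3 to 6, sweep voltage for each line, starting around 10 to 40 V with 1 ms pulses at 20 Hz for five to ten seconds, although the optimum depends on geometry. Put endotoxin-free DNA, about 100 ng/µl, beneath the membrane with that electrode negative. Then refine duration and dose.
4. On plates 7 to 9, repeat the chosen settings on separate days, including one uniformity plate. Keep plate 10 spare.

Choose settings by live GFP-positive cells per input cell at 48 hours. Set acceptance limits beforehand, such as 70% viability and a replicate CV below 20%.

Every plate should carry, for each line, untreated cells, DNA without pulse, pulse without DNA, empty vector and a positive reference construct. Co-deliver a normalising reporter and rotate control positions. Running one line per plate leaves the most room for constructs.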